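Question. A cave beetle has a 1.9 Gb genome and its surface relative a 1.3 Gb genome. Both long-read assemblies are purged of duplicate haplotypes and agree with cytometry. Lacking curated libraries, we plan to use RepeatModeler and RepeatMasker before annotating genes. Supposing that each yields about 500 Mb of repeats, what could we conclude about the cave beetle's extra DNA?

Model answer. Retained haplotypes might ordinarily explain a larger assembly, but purging and cytometry dispose of that here. The weak point is using one assay to count something that comes in several arrangements. Only arrangements that touch what the assay examines get counted. Papillomavirus integration is underestimated in this way when PCR monitors one short viral segment and the break lies elsewhere.

Here the assay examines interspersed families and short tandem units. An expansion of long satellites could add hundreds of megabases without changing its output, and we would wrongly attribute the growth to unique DNA. We can conclude only that the detected repeats are similar in amount.

Because this workflow can overlook most tandem sequence in slugs, the beetles warrant a direct check. For each, run Tandem Repeats Finder on a copy whose interspersed repeats are hardmasked. List the additional tandem bases separately, and use the union with RepeatMasker's intervals for the total and the annotation softmask. If satellites explain the difference, the cave beetle should gain far more. Compare transposon classes only with a second pipeline's estimates alongside, as agreement on their sum does not validate the breakdown.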